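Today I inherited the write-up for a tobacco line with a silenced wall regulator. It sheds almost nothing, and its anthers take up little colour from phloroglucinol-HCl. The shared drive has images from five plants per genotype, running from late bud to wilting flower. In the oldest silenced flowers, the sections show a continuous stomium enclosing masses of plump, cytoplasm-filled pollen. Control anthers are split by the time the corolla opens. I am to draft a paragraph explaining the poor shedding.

My first reading is that the anthers fail to dehisce. Is there any reason to hold back?

There would be if I were inferring closure from the colour. Phloroglucinol picks out mainly coniferaldehyde residues, and an anther that hardly stains can still have lignin and split normally. Poor shedding can then come from pollen that aborted inside. That possibility stays open whenever the anthers themselves have gone unexamined.

But I have the sections. The stomium is still continuous when the flower wilts, and there are masses of filled grains behind it. The pollen is present and has no way out. I can use the ordinary explanation and get on with the writing.

First, I will arrange the existing images by flower age, with controls above the silenced line, so that readers can see when the two diverge.

Second, I will tally open and closed anthers from those images and summarise them by plant. Anthers from one plant are subsamples, which leaves me five biological replicates per genotype.

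Third, I will enlarge a view from a wilting flower that shows the stomium and the enclosed pollen together. That picture carries the conclusion, so it gets the most space.

Fourth, I will add the phloroglucinol pair and describe it as evidence of changed lignin content or composition. A wall defect fits the identity of the gene, and some secondary wall mutants do fail to open, so I can raise that mechanism in the discussion.

Finally, I will write the paragraph around this wording: "Silenced plants shed little pollen because their anthers failed to dehisce. The stomium remained intact through flower wilting, and filled grains were retained in the locules. The anthers also showed reduced phloroglucinol staining."

I do not need new plants or microscope time to answer this question. The draft can go out once the figure is assembled.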